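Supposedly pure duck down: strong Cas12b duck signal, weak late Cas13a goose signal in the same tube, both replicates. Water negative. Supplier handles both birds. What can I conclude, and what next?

You can conclude that duck is present, but goose is unconfirmed. Strongly activated Cas12b can cut RNA reporters, including mixed-base ones, which could give this weak, late signal. A water blank cannot reveal that because Cas12b stays inactive. It doesn't happen in every setup, so check yours. Trace goose from shared processing is also plausible, followed by cross-reaction with duck DNA or contamination during extraction.

1. Run authenticated duck DNA, ideally from meat, at a similar concentration in the duplex. If it gives the same goose signal, the assay is responsible.

2. On that plate, test your extract and the duck control with the goose assay alone, omitting Cas12b, and include a goose positive. If the sample's signal disappears, suspect reporter cross-cleavage and use separate tubes. If both are positive, suspect cross-reaction or contaminated reagents. If only the sample is positive, goose DNA is likely.

3. If it persists, extract three fresh portions from different parts of the lot alongside an extraction blank, and confirm by goose-specific qPCR. Universal barcoding would probably show only duck.

If you confirm cross-cleavage but need one tube, try AapCas12b with HheCas13a and a poly(U) reporter, which AapCas12b tends to spare. First verify that this detects trace goose in excess duck.

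Even confirmed goose DNA would not establish substitution, and signal timing won't give a percentage by weight. Comparing against 0.1%, 1% and 5% goose down in duck gives a rough scale. Goose usually costs more, so accidental mixing is likelier than fraud. Check the applicable labelling tolerance and use an accredited down testing laboratory before challenging the supplier.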